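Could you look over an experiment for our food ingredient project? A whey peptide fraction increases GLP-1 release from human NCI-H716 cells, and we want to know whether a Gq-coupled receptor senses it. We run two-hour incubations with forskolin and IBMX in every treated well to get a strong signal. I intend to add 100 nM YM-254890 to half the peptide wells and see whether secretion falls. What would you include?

Include stimulus-only wells with and without YM before using any peptide. A fall in your current design would be ambiguous, because that dose lowers forskolin/IBMX-driven release in GLUTag cells with no agonist present. Secretion driven by 300 nM PMA, a protein kinase C activator, escapes this, so try it alongside your usual mixture. Your human line could differ, which is why you need the pilot. Choose whichever stimulus is unaffected and still reveals the peptide response. Then compare the peptide's percentage boost in vehicle and YM, each against its own stimulus-only wells.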